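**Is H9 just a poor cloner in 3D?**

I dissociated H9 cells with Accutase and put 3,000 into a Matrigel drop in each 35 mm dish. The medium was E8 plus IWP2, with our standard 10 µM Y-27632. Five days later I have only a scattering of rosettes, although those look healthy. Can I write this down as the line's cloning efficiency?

**Best answer**

Your count probably undersells the line. Y-27632 is usually adequate on a coated plate, but it does not fully rescue sparse single cells inside a gel in E8, which is albumin-free. **Use 1% serum albumin and Y-27632 together when you seed.** That should put survival in the same range as CloneR. Albumin might limit oxidative damage or deliver lipids, but neither explanation has been tested here.

Repeat it like this:

1. Dissolve 100 mg of bovine or human serum albumin in complete E8 to make 10 mL, and sterile-filter. Add 10 µL of 10 mM Y-27632 and 10 µL of 2 mM IWP2, giving 10 µM and 2 µM. You can substitute 10% CloneR for the albumin and Y-27632, but you still need IWP2 to suppress mesoderm.
2. Take up 3,000 cells in 100 µL of this and mix with 100 µL of Matrigel. Go to 20,000 cells if you are starting a culture instead of counting.
3. Leave at 37°C for 30–60 minutes, then top up with 3 mL of the same medium.
4. At 24 hours, drop the albumin or CloneR and carry on with IWP2. Keep Y-27632 for now, as the best time to remove it isn't settled.
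5. Score on day 5. Efficiency in percent is 100 × colonies / cells seeded.

The support for this is thin and other groups report varying outcomes, so run your current recipe, albumin only, the combination, and CloneR, with three dishes apiece. If survival stays low, try leaving the supplements in for all five days.

Good colonies are single-layered, with one Ezrin-lined lumen that starts opening around day 3. They should stain for OCT4, SOX2, NANOG and OTX2, but not TBXT. Finally, seed one dish with fluorescent and unlabelled cells mixed. Any colony containing both arose by aggregation.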